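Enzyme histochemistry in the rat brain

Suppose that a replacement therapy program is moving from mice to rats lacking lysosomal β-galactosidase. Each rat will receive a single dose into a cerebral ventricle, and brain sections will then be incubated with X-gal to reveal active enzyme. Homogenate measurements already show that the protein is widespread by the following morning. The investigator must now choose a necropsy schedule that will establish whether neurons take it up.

Stainable activity in neurons lags well behind the spread of enzyme through the brain. In mice, staining lies mainly around vessels during the first day, and hippocampal neurons take up to two days to become positive. Homogenates mix these compartments, so a schedule based on them can make successful delivery look like failure.

The mouse timing rests on limited evidence and may not transfer to rats. Begin with a pilot spanning several days, collecting at 48, 72 and 96 hours. Grade neuronal layers and vessels separately against wild-type and untreated deficient tissue. If only vessels stain, extend the interval before altering the dose.

Waiting is probably cheap. Internalized activity declines as 2^(−t/H), where t is elapsed time and H is the intracellular half-life. If neurons resemble fibroblasts, in which H is about nine days, roughly three quarters survives four days.

Finally, immunoblot spare tissue. A predominant mature form, about 20 kDa below the precursor, supports arrival in lysosomes without revealing the cell type.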